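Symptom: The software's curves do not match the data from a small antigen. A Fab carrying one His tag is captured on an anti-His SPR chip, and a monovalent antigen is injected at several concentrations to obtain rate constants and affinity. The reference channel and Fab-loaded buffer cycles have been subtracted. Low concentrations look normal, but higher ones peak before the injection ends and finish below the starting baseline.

The telling detail is that a single His tag holds a ligand far heavier than its antigen. Binding can apparently release extra Fab, and blanks cannot correct this because they contain no antigen. A 1% loss of a 50 kDa Fab cancels about 25% of a 2 kDa antigen's maximum response. A global 1:1 fit forces decay to zero, so it tends to overestimate kd, while the early plateau distorts ka.

Remedy:

1. Confirm that the downturns or negative tails grow with concentration, and inspect the reference channel to rule out antigen binding there. Series with neither feature can be fitted globally as usual.
2. For affected series, fit the two phases separately, exporting the data if necessary.
3. Cut each association curve at its plateau, before it turns down, and fit R = Req × (1 − exp(−kobs × t)).
4. Fit kobs = ka × C + intercept, with C in molar units. The slope is ka.
5. Fit dissociation to R = A × exp(−kd × t) + offset, starting the clock when the injection ends. Leave the offset free to go negative, since departed Fab lowers the baseline.
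6. Calculate KD = kd/ka.
7. If the rates are too fast to resolve, fit the plateau responses before any downturn to Req = Rmax × C/(KD + C), and report KD alone.

Verification: The mechanism is unproven and this remedy has not been independently validated, so bias may remain. Check that kobs is linear in C, that the intercept is compatible with kd, and that kd does not climb with concentration. Move the fitting windows and drop the top concentration. If estimates shift or residuals curve, repeat with a firmer attachment, such as biotin capture.

Reporting: List all exclusions, the antibody format and the capture method. Format and capture can both alter affinity, so measure the format your assay will use.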